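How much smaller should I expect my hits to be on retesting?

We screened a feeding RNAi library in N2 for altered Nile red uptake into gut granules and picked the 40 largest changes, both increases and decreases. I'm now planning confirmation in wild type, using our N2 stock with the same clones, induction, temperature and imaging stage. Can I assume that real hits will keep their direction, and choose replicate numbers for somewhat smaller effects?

Yes, that is the right expectation here. You would need to predict a separate group of strong reversals if the hits came from an RNAi-enhanced strain such as eri-1. Moving from such a strain to wild type changes how deeply genes are depleted and which tissues respond, and either might turn an increase into a decrease. Your screen was already in N2, and the feeding conditions are unchanged, so neither difference applies.

Plan an ordinary replication. Because you selected the most extreme measurements, chance probably exaggerated them, and the new estimates will tend to be closer to zero. How much closer depends on how noisy the screen was. Choose the smallest effect worth pursuing, and use your plate-to-plate variance to calculate the replicates needed to detect it.

Run independent plates on several days, with empty vector and a control such as pgp-2. Report log2(knockdown / same-day empty vector) with confidence intervals, using only the new data. Confirm hits that repeat in their original direction, allowing for multiple testing. Small sign changes with intervals spanning zero are simply unconfirmed hits.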